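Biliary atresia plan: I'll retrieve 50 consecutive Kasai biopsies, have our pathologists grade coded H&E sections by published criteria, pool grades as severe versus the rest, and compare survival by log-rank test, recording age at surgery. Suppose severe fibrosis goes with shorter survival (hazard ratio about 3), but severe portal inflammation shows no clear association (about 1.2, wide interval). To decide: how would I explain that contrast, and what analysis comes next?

A Kasai biopsy captures the liver at one moment. Fibrosis records accumulated, slowly reversible damage, whereas portal inflammation reflects current activity, which can fluctuate and may change once bile drains. The log-rank test compares event rates between groups, and its precision depends on the number of events. With 50 children I might have roughly 25, enough to detect a large effect but not a modest one.

Could inconsistent grading by eye produce the contrast? The slides are coded, so errors should be unrelated to outcome and would tend to pull hazard ratios towards 1. That would not create the fibrosis association. Published criteria and pooling also help, since disagreements among the lower grades do not change anyone's group. Some dilution is possible, but shrinking a true inflammation hazard ratio of 3 to 1.2 would take nearly random sorting of severe from non-severe cases. That is unlikely, so I'll use the grades as planned.

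My explanation is that severe fibrosis marks a liver with established structural damage, less reserve and a greater risk of portal hypertension, even if surgery restores drainage. A single snapshot of inflammation plausibly says less about that course. I'll report inflammation as showing no clear association, since its wide interval still allows a meaningful effect. One significant and one non-significant result do not themselves establish that the two effects differ.

Next I'll fit a Cox model with severe fibrosis and age at surgery as a continuous variable, because older infants tend to have both more scarring and worse outcomes. I'll time survival with the native liver from the Kasai operation, counting death or transplantation as events, and add inflammation only if event numbers allow. After checking proportional hazards, I'll report adjusted hazard ratios with intervals alongside Kaplan–Meier curves. If fibrosis stays near 3, it carries prognostic information beyond age. If it falls towards 1, it was largely marking later surgery.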